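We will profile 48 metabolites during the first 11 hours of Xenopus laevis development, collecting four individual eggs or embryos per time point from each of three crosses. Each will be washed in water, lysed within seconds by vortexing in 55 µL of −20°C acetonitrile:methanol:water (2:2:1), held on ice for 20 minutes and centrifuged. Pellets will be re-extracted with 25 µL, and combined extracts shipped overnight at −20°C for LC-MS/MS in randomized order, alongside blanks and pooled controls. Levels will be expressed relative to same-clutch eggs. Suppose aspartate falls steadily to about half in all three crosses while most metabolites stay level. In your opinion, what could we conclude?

Early Xenopus embryos neither feed nor grow appreciably, so amounts per embryo track changes in a largely closed store. Cold organic solvent rapidly quenches metabolism, and randomized injections keep instrument drift from mimicking a time course. Extraction might become less efficient as the egg divides into thousands of cells, but that would lower many polar metabolites together, whereas most stay level here.

A steady decline in all three crosses therefore supports a selective, reproducible halving of free aspartate over these 11 hours, with use exceeding replenishment. Nucleotide synthesis and transamination are plausible destinations, which isotope tracing could distinguish. The unchanged metabolites have stable pools, although they may still turn over rapidly.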